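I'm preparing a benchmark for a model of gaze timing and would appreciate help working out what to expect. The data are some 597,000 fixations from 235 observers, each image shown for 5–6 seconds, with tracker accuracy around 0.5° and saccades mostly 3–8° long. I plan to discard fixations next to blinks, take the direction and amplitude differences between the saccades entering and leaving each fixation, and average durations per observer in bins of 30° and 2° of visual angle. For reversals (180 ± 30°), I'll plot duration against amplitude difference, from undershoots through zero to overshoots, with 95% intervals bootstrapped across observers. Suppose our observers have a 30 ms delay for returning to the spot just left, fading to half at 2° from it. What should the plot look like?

The plotted duration responds to how far the next saccade lands from the previous fixation, but the horizontal axis captures only the radial part of that distance. Equal amplitudes can still miss sideways, so the zero bin mixes exact returns with near misses. To hide the delay, most of those misses would have to be well beyond 2°. For a 5° saccade, a direction error of 15° misses by about 1.3°, and the extreme of 30° misses by about 2.6°. Most therefore remain within the delayed zone. Adding the 2° amplitude bins and 0.5° tracker error gives a rough central height of 15–22 ms, and more if reversals cluster near 180°. With probably tens of thousands of reversals across 235 observers, intervals near the centre should be only a few milliseconds either side, so this dilution will not erase the effect.

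Other influences on duration could also shape the curve. A general cost of reversing direction raises undershoots, returns and overshoots together, and cannot create a peak at zero. Saccade amplitude can affect duration too, tilting or gently bending the baseline, but it would need a dip of comparable width and depth at zero to cancel the peak. Nothing given suggests one. Without any location-specific delay, the expected plot would be that smooth baseline alone, and the same amplitude plot for other directions offers a useful comparison.

The plot should therefore show a rounded hump centred on zero amplitude difference, roughly 20 ms above a possibly sloping baseline. The excess should fall to about half at 2° of undershoot or overshoot and be small by 4–6°, with intervals widening in the sparse tails. Centring one bin on zero will show it best, and passing the model's output through the same bins will make the benchmark comparable.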